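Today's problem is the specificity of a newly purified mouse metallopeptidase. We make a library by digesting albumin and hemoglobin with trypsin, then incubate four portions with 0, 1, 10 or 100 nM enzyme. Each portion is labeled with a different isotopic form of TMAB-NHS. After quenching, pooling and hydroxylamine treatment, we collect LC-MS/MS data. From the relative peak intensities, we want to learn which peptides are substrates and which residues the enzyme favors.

These peaks come from molecules that survived two reactions, the incubation and the labeling. TMAB-NHS can carry impurities that iodinate tyrosine and histidine and cyanylate cysteine, and our four tags are four separate preparations. Calling the fraction lost this way f, we have:

Observed ratio = true ratio × (1 − f_enzyme) / (1 − f_control).

Imagine losing a quarter of a peptide in the enzyme channel alone. You would call it a weak substrate although nothing cut it. Hydroxylamine does not undo iodination, and normalizing a whole channel cannot fix losses confined to certain residues.

So first, search with TMAB on N-termini and lysines, allowing nontryptic C-termini. Make methionine oxidation variable, along with +125.897 and +251.793 Da on Tyr and His and +24.995 Da on Cys.

Second, check that tags match the number of free amines, that charges suit the sequence, and that b or y ions explain most major fragments.

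Third, and this matters most, remove every peptide containing Cys, Tyr or His, however it behaves. That includes the unmodified form, since that is the form being depleted, and its side products may go unseen. Expect to give up about half the library.

Fourth, compute cleavage as 1 − enzyme intensity / control intensity. At 100 nM, take 60% or more as good and 20–60% as weak, provided the lower doses fit the trend. Treat rising products separately.

Fifth, repeat with the tags reassigned. Cleavage stays with the dose, while an artifact travels with the tag.

We don't know that every batch has this fault. Test yours by labeling identical untreated aliquots with all four tags and comparing scatter in the removed and retained peptides. Only equal channels and negligible side products justify relaxing the exclusion. Otherwise, report those three residues as untested, and study them with synthetic substrates.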